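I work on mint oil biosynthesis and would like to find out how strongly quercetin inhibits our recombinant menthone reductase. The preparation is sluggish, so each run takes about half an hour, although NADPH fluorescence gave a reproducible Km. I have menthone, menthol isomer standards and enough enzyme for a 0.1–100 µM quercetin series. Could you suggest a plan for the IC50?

Most people would reuse the fluorescence assay and subtract enzyme-free blanks. However, quercetin absorbs the light that excites NADPH, and your inhibited rates will be tiny. If blanks fade faster than reactions, the net rates become negative, which no NADPH recalibration can fix. A reproducible Km offers no protection, so measure menthol directly.

1. Check by GC-MS that your enzyme gives one product, resolved from menthone.
2. Run a time course to find an interval of linear product formation.
3. Incubate triplicates with menthone slightly below Km, including solvent-matched controls and quercetin-containing blanks.
4. Stop them all after that interval, add an internal standard and extract. Menthol is volatile, so keep vials capped and avoid drying the extract.
5. Calibrate product/internal-standard peak ratios against the matching menthol isomer, and verify that blanks lack product.
6. Fit percent of control = 100/[1 + ([I]/IC50)^h], where h describes steepness.

This advice extrapolates from one steroid enzyme and a different inhibitor. Reading fluorescence and then menthol from the same incubations will show whether your system behaves similarly.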